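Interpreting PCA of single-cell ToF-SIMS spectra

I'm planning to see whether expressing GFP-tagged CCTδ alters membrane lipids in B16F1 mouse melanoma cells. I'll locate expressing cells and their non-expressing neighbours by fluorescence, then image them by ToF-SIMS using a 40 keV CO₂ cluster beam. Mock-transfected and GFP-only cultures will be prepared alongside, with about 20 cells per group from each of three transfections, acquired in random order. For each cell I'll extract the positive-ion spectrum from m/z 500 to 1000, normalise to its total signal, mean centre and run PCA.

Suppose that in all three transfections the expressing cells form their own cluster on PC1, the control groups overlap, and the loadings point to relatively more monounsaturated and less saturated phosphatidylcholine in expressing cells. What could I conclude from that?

Comparing ToF-SIMS intensities works best on flat, chemically uniform films, where ion yield is similar everywhere. Cells vary in height and salt content, and CCTδ expression may change their shape, so I would first ask whether that could imitate a lipid change. It would have to favour monounsaturated over saturated phosphatidylcholine consistently. These molecules share a headgroup and ionise very similarly, so topography and matrix effects should largely cancel in their ratio. Seeing the same trend in protonated, sodium and potassium forms would confirm the assignments.

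The method also treats the sampled layer as the surface of interest, whereas a cell has internal membranes just beneath its plasma membrane. At appreciable cluster doses these will contribute. That limits where you can place the change, but the compositional difference would still be real.

Your mass window also omits cholesterol at m/z 369.3. Including it might add another source of variation or rotate the components, but it cannot alter the ratios between phosphatidylcholine peaks. Its omission only means that you have no result for cholesterol.

You could conclude that GFP-CCTδ expression is reproducibly associated with a shift towards monounsaturated relative to saturated phosphatidylcholine in the sampled membranes. The overlapping neighbours, mock and GFP-only cells argue well against culture conditions, transfection or GFP itself as the cause. Report direct ratios such as PC 34:1 to PC 32:0 (protonated m/z 760.6 and 734.6) for each transfection. The result would not establish absolute amounts, a plasma-membrane-specific change or a mechanism such as increased desaturase activity.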